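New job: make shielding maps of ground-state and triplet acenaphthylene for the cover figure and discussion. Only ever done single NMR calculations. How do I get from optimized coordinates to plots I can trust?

A map is just your usual NMR calculation with many ghost atoms. Put the molecule in the xy plane and script a grid 1 Å above it, extending about 3 Å beyond the carbons. Start at 0.25 Å spacing, then use 0.1 Å for the final figure. In Gaussian, use Bq atoms in batches of a few hundred, with NoSymm to preserve your axes.

I would use GIAO B3LYP/6-311+G(d,p), unrestricted for the triplet. Use each state's own geometry for relaxed states, or the ground-state geometry for a vertical comparison. First check wavefunction stability, that S squared is near 2, and that the spin density fits the intended triplet.

Extract the zz and isotropic shieldings and contour them in Matplotlib with the skeleton overlaid. The zz component reflects ring currents better, while isotropic maps show bonding well. Give both states the same diverging colour scale centred on zero, and label the sign, since NICS is minus the shielding.

Check that the maps have the molecule's symmetry and match separate ring-centre calculations, and run benzene, whose NICS(1)zz should be near −30 ppm. UB3LYP tends to exaggerate triplet antiaromaticity in small acenes even with S squared near 2, while UHF usually errs the other way. That may not carry over to acenaphthylene, so repeat key triplet points with UHF as well as CAM-B3LYP, turning to CASSCF(12,12) with GIAOs in Dalton if the interpretation changes. Add GIMIC or ACID currents before assigning individual rings, because neighbours contribute. For the cover, a coarser 3D grid saved as a cube file makes attractive isosurfaces.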